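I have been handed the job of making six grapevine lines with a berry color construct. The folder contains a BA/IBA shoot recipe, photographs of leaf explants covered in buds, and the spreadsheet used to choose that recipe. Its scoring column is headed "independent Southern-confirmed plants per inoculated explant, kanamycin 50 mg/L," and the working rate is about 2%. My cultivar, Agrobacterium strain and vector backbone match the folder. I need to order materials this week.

My first question is what this recipe was chosen to do. Had it been picked for shoots from untransformed leaves, I could not assume that it would regenerate infected cells under selection. I would then compare IBA with another auxin, such as IAA, at closely spaced doses on inoculated material, holding each combination until shoots appeared.

The column heading settles that question. This medium was judged by confirmed transgenic plants, in my cultivar and under the selection I will use. A new hormone grid would consume leaves and months to solve a problem I have no sign of, so I will order the usual ingredients.

Six lines at 2% take about 300 explants on average. I will prepare around 500 to allow for chance and spread them over several infection batches. I will include uninoculated controls to check the kanamycin and transfer everything every two weeks. Fluorescent buds will get their own tally, and I will count a line as finished only after transgene PCR, a negative vir PCR and a Southern blot.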